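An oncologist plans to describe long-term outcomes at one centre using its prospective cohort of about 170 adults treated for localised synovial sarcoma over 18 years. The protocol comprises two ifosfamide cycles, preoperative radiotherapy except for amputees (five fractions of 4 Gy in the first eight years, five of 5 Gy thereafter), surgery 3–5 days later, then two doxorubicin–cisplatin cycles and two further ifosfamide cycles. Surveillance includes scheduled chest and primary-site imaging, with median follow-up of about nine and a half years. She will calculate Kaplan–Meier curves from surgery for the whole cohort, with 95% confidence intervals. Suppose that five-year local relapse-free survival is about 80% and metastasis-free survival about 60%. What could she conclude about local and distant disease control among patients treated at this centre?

Let's start with what the curves describe: everyone operated on under this centre's protocol over 18 years. Scheduled imaging and nine and a half years of median follow-up mean that five-year status should be known for most patients.

We might worry about pooling the 20 Gy and 25 Gy periods, since the higher dose could improve local control. Suppose, for illustration, that two similarly sized groups had local control of 75% and 85%. Pooling gives about 80%, which still describes the cohort correctly. Real distortion would need both a large difference between periods and heavy early censoring of the later patients. With ten years of recruitment at the higher dose, many will have reached five years, so any bias should be small beside the confidence interval.

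We should also consider patients who die of metastases before they can relapse locally. If she censors those deaths, one minus the Kaplan–Meier estimate overstates the proportion who actually relapse locally, probably by a few percentage points here. That warrants stating how deaths were counted, but it leaves the overall picture intact.

So she can conclude that five-year local relapse-free survival at this centre was about 80% (roughly 73–86%) and metastasis-free survival about 60% (roughly 52–68%). Local control was achieved in most patients, and distant spread was the larger problem despite chemotherapy. These figures describe the whole treatment programme, including amputations and both radiotherapy schedules, without measuring the benefit of any one component.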